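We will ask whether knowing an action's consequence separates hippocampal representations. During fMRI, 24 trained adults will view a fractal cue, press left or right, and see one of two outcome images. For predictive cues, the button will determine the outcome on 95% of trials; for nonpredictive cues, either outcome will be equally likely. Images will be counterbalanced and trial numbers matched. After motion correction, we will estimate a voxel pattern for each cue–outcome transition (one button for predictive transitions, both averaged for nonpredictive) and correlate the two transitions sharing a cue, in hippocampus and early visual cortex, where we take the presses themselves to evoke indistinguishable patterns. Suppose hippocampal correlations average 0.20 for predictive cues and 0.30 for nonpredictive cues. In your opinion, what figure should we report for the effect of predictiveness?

Let's follow one trial through to the correlation. We start with neural activity for the cue, the press and the outcome, which the slow BOLD response blends together. Motion correction removes most head displacement but leaves any neural response to the press. We then average trials into transition patterns, keeping what they share and shrinking what varies. Each pair shares a cue and differs in outcome, and counterbalancing stops particular images from favouring either condition.

The press is the part that takes two routes. For predictive cues we compare left with right, so any button difference survives and lowers the correlation. For nonpredictive cues both patterns contain both buttons, so that difference gets left behind. Could this create our gap? Roughly, a left-versus-right component worth 8% of the pattern variance would pull 0.30 down to 0.20. That would be a readily distinguishable button signal, plausible in motor cortex. But we are in hippocampus and early visual cortex, where we take the presses to be indistinguishable, so averaging has essentially no button difference to remove.

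Next we follow the noise. Averaging two buttons would raise the correlation if it doubled the data behind each nonpredictive pattern. With trial numbers matched, though, we are combining two half-sized sets, and the noise ends up about the same. Even losing the 5% of predictive trials with unexpected outcomes would cost only about 0.01. Finally, correlation discards each pattern's mean and scale, leaving the spatial similarity we wanted.

So we report a predictive-minus-nonpredictive difference of −0.10 in hippocampal correlation, 0.20 versus 0.30, or about −0.11 in Fisher z, with its interval calculated from the 24 participants' paired differences. We need no correction for button averaging, and we read the result as more separated hippocampal representations when the action predicts its outcome.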